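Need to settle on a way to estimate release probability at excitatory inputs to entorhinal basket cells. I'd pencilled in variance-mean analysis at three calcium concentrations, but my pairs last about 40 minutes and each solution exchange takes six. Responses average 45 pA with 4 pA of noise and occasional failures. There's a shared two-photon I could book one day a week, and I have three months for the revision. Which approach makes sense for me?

I would fit a stochastic quantal model to trains recorded at one calcium concentration, and add a single calcium change in a subset as a check. Your original plan leaves about seven minutes per condition after settling and exchanges. At 0.1 Hz, that gives roughly 40 trials and over 20% uncertainty on each variance, with no time to check reversal. Trains sample several release probabilities within each sweep, and your signal-to-noise ratio suits this well.

1. Record at 32–34 °C in the calcium concentration used in the rest of your manuscript, allowing five minutes to settle.
2. Deliver eight spikes at 20–50 Hz, plus a recovery spike 300–500 ms later, every 10–15 seconds. Twenty minutes gives 80–120 sweeps. Reject recordings with erratic amplitude drift or a series resistance change above 20%.
3. Fit individual sweep amplitudes, including failures, for site number, quantal size, release probability and short-term dynamics. Include measured noise and quantal variability, and report intervals for each pair.
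4. In five or six pairs, raise calcium to about 4 mM and record for the remaining nine minutes. Release probability should rise while site number and quantal size hold steady. If they shift, suspect receptor saturation or desensitisation.
5. Compare observed first-pulse failures with the predicted fraction, (1 − p)^N. Failures alone are insufficient, since 5% implies a probability of 0.63 with three sites but 0.26 with ten.

Simulate the protocol first to confirm that you can recover known parameters. Then allow about eight weeks to collect 10–15 good pairs, filling them with biocytin to confirm basket cell identity.

Run the first few pairs for the full 40 minutes at constant calcium. Presynaptic dialysis can raise release probability at some neocortical inputs to fast-spiking cells, though yours may be stable. If responses consistently grow as depression deepens, report early and late estimates separately, timed from presynaptic break-in, and use time-matched controls for the calcium step. Early values are probably closer to native.

I would skip the two-photon, because finding individual contacts on aspiny dendrites one day a week could consume the whole revision. If the reviewer explicitly requires conventional variance-mean analysis, use low and high calcium with one exchange, and let the different pulses in the train supply the intermediate points.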